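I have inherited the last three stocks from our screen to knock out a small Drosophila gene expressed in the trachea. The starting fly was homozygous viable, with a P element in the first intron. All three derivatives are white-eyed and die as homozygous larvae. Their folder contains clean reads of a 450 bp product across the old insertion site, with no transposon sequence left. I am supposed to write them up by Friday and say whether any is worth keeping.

Above all, I need to sequence the whole gene and its flanks in these stocks and in the parental insertion stock. An excision line can lose the element cleanly yet carry an indel of a few bases 1–2 kb away. The reads in the folder reach only about 225 bp in each direction, so blaming a background lethal now could cost us real alleles.

I need homozygous DNA, which means putting each chromosome over a GFP balancer and picking nonfluorescent embryos. I will design overlapping amplicons reaching at least 2 kb to either side, and farther as needed to include the promoter and entire transcript. That should be about 5 kb.

Could I sequence only the odd-sized bands? No, because a product missing three bases looks normal on agarose. Everything gets sequenced, including the same products from our background strain and other alleles. Against the assembly alone, I could not tell old polymorphisms from new damage. Any change unique to a mutant stays on my list, even if it is tiny or non-coding, and I will confirm it from a fresh PCR.

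Meanwhile, I will cross each line to a spanning deficiency, independent alleles and mutants in neighboring genes. Failure to complement the deficiency and alleles would implicate our locus, whereas complementing the deficiency would point elsewhere. If the lethality maps here but the sequence is unchanged, I will search farther out for a regulatory mutation. Nobody knows the maximum distance, and these lesions are too sparsely documented for me to guess their frequency.

Finally, I want transgenic rescue and expression measurements for the gene and its neighbors. Normal RNA levels would not exclude a small lesion, and rescue would confirm the gene without proving a particular indel responsible.

Friday's report will say that we keep all three: the element is lost, the site is intact, the flanks are unsequenced and the cause of death is undetermined.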